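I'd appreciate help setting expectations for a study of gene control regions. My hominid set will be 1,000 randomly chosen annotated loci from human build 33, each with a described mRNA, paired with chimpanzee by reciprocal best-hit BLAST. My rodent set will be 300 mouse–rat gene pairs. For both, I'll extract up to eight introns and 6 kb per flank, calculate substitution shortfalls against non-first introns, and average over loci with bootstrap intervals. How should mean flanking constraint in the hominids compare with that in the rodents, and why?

Your shortfall estimates the fraction of mutations that selection keeps from fixing, and that depends on the product of their harmfulness and the effective population size. Humans and chimpanzees have long-term effective sizes of roughly ten to a few tens of thousands, whereas wild mice and rats are in the region of a hundred thousand or more. Strongly harmful mutations are removed in both groups, but those with selection coefficients around one in a hundred thousand can be purged in rodents while drifting almost freely in hominids. Control regions probably contain many such sites, since binding motifs tolerate variation and often back each other up.

It is reasonable to wonder whether humans and chimpanzees are too similar for a shortfall to be measurable. At about 1% divergence, a 2 kb block has only around 20 differences, so individual loci will be very noisy. Across 1,000 loci, though, you have roughly 20,000 differences, giving a counting error below 1%. Regional rate variation and noise in the intron standard will widen that, perhaps to a couple of percentage points, which your bootstrap will capture. That is enough to resolve a gap of around ten points. Low divergence also does not reduce the expected proportional shortfall, because each pair is scaled to its own introns.

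In rodents, I would expect a clear signal concentrated in the 1 to 2 kb nearest the gene, very roughly a 10 to 20% shortfall at sites not prone to CpG mutation, fading towards the intron rate further out. The hominid profile should be much flatter, probably a few percent and indistinguishable from zero in some blocks.

So expect mean flanking constraint to be substantially lower in hominids, most plausibly because their smaller populations have allowed mildly harmful regulatory mutations to fix.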